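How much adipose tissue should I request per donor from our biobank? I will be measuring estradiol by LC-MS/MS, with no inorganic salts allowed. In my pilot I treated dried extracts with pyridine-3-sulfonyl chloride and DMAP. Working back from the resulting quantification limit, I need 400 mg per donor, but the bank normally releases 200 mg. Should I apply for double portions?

The tissue you need scales inversely with derivatization yield, assuming constant noise. DMAP works for some reagents, including the aryl fluoride MPDNP-F, but with yours it may deliver less than half what carbonate buffer does. Substitute quinuclidine in acetonitrile, which should restore buffer-level yield without sodium, and 200 mg might suffice. This is not widely verified, so run equally spiked extracts with quinuclidine and with carbonate, give both the same desalting, and compare raw product areas. Then redetermine your quantification limit in adipose extract and base your request on that figure.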